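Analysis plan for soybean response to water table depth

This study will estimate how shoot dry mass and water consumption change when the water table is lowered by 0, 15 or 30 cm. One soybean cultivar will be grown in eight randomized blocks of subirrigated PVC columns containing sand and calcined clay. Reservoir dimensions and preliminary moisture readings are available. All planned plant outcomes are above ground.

**Conditions for valid comparisons.** All experimental and border columns will have polyethylene sleeves. Unlined pipe can stunt soybean and restrict rooting depth, and randomization cannot correct a problem shared by every column. Because this unexplained effect is documented in only one system, it may not apply here, but sleeves will be retained unless replicated lined and unlined columns show comparable shoot mass and rooting depth.

The clay will be accepted only after supporting healthy plants to maturity. The existing moisture readings are insufficient, since a mix that conducts water well can still produce necrosis and premature death.

**Preparation.** The medium will be 60% granitic sand and 40% clay by volume. Each capped base, 10 cm wide and 50 cm tall, will contain medium over 5 cm of inlet gravel and connect to a sight tube and reservoir-fed float valve. A 36-µm nylon mesh will separate it from the 50-cm rooting section. Medium will be tapped into the open-bottomed sleeve so that it rests on the mesh.

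**Treatment.** Columns will be saturated from above with the water table 2 cm under the mesh, then drained to stable readings for about four days. Sown columns will remain capped until emergence and then receive 1 cm of gravel. Treatment depths will be confirmed against moisture-by-height profiles and imposed after establishment.

**Calculation.** Consumption will be reservoir level decline times reservoir cross-sectional area, disregarding the four days following each change. Both outcomes will be compared with controls, accounting for block.

**Quality checks.** We will confirm stable moisture profiles and negligible withdrawal after shoot removal, and examine rooting depth in three controls. Stunting will prompt review of sleeves and clay, followed by near-surface moisture. If the top is too dry, we will consider shorter columns.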